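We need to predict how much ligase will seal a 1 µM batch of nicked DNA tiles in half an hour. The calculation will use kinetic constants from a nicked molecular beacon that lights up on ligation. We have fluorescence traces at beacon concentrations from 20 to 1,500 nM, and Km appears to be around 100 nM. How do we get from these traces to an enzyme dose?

Estimate the constants from a dense series at about 10–225 nM beacon, even though the batch is more concentrated. The reason follows from how the signal arises.

With nicked and sealed calibration slopes a and b, prompt reporting gives F = a([S]₀ − [P]) + b[P]. Therefore v = (dF/dt)/(b − a).

If brightness lags behind sealing, the early slope instead gives g × v, where g is below one. As saturation flattens v, a shrinking g turns the curve downward. The fitted Vmax and Km should then be too low, inflating your dose.

Such lags can begin around 300 nM. That threshold has little evidence behind it, so inspect your traces and cut safely below any lag. Before accepting a downturn as inhibition, check early product amounts on a urea gel with labelled, quencher-free substrate.

Fit v = Vmax[S]/(Km + [S]) to the valid points and calculate kcat = Vmax/[E]. For remaining substrate [S] at time t, integration gives the dose as ([S]₀ − [S] + Km ln([S]₀/[S]))/(kcat × t). Because kcat is extrapolated, confirm the dose on the tiles.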